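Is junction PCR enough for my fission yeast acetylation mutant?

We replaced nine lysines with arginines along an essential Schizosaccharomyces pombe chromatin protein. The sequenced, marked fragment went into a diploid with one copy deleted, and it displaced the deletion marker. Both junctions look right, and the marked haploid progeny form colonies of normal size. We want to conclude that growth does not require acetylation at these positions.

Checking markers and junctions is customary, but it only locates the insert. The diploid's intact copy can restore wild-type codons through recombination or repair, leaving a healthy partial mutant. How often this happens is uncertain, so sequence the entire gene from haploids of several independent transformants, checking all nine positions. Interpret growth only for confirmed changes. If some keep reverting, supply the full allele on a replicating plasmid in deletion haploids, resequence it, and compare with wild type on that vector. Budding yeast's small centromeric vectors will not serve here.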